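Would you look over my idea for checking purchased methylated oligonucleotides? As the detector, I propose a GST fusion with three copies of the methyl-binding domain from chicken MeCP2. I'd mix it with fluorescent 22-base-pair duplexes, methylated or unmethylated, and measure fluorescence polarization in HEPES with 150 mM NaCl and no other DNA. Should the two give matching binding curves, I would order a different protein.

Widen the test before replacing anything. A related construct, GST with three MBD1 domains, shows almost no methylation preference at 150 mM NaCl in polarization assays on short DNA without competitor, but a clear one at 300–400 mM. Findings vary between laboratories, and whether MeCP2 follows suit is unsettled. If it does, your single buffer would hide a good detector.

Prepare protein dilutions spanning low nanomolar to several micromolar. Test them against each duplex at 150, 300 and 400 mM NaCl, then adopt the condition combining the clearest separation with strong methylated-probe binding.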